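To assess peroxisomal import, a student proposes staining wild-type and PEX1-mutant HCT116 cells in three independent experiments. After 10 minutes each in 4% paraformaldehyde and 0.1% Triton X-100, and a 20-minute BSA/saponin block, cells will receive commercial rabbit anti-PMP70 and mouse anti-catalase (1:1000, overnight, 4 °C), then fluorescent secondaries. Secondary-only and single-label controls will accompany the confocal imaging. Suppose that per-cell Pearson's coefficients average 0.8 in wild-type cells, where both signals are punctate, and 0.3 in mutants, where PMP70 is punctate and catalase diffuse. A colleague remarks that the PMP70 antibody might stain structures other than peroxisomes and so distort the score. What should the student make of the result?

I start with what this assay relies on. It was established largely in flat patient fibroblasts, and it needs peroxisomal membranes to persist when import fails, unimported catalase to survive fixation, and antibodies to reach the matrix. Those conditions appear to hold here. PEX1 defects leave PMP70-positive membranes, paraformaldehyde retains cytosolic protein, and the wild-type catalase puncta show that Triton has given access to the interior.

Could the PMP70 antibody be staining something else? To pull the coefficient from 0.8 to 0.3, that staining would have to be substantial and largely confined to the mutant. Yet the same antibody agrees closely with catalase in the same cell background, and it remains punctate in the mutant. Secondary-only and single-label controls don't establish primary specificity, but that agreement is good evidence for it. More decisively, nothing the PMP70 antibody binds could make catalase turn diffuse in the other channel. I don't find this a credible explanation.

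I also wonder about shape, since HCT116 cells are rounder than fibroblasts and have less spread cytoplasm. Diffuse catalase will overlap the puncta, and a nucleus dark in both channels can add positive correlation. Confocal sectioning and consistent cytoplasmic masks limit this, and it would tend to raise the mutant score, narrowing the difference.

I would have the student read the result as impaired peroxisomal catalase import in the PEX1-mutant cells, with peroxisomal membranes retained. The coefficients are not percentages imported, so 0.3 does not by itself demonstrate residual import, and catalase, with its weak targeting signal, may be affected more than other matrix proteins. The colleague's concern does not call for changing the experiment or its conclusion.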